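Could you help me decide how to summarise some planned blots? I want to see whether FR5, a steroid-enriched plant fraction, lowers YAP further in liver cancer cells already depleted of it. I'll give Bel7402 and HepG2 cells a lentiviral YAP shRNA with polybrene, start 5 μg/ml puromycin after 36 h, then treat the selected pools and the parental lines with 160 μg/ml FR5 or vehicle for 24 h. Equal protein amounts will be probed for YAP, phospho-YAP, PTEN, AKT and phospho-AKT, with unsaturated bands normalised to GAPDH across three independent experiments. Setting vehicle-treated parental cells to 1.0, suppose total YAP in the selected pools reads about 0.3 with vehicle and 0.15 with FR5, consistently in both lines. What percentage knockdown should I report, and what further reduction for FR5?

Let's follow YAP from the cells to the number. Our pools have been through transduction and selection, while the parental cells have not, so some of the drop could be independent of the shRNA sequence. To overturn our reading, though, that handling would have to remove most of the YAP in both lines. Targeted knockdown is much likelier, and a non-targeting pool would refine the attribution. The FR5 comparison is made within the same pool, so both sides share that history.

Next, could YAP simply have become phosphorylated or changed compartment? With whole-cell lysate and a total-YAP antibody, we still count it. Equal loading and unsaturated bands then let us take the ratios as they stand.

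So we report about 70% knockdown relative to vehicle-treated parental cells, from 1 − 0.3. FR5 lowers the remaining YAP by a further 50%, from 1 − 0.15/0.3. That is 15 percentage points on the parental scale, giving an 85% total reduction. We calculate these within each experiment and show each line separately, alongside its FR5-treated parental cells. FR5 does lower YAP further in cells already depleted of it.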